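A dried blood spot left overnight in hot guanidine thiocyanate gives up more human DNA than one lysed for an hour. Yet scarce malaria parasite DNA in that spot can become undetectable, for reasons unknown. In general, intensifying a step can improve an obvious sign of progress while reducing the product you need.

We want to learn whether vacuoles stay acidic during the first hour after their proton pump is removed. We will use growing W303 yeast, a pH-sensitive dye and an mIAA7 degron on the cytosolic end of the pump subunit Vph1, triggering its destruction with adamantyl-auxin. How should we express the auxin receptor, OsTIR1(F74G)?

Expression is a setting that invites the maximum, and useful output often peaks well short of that.

| Blood spot | Yeast |
|---|---|
| Lysis time | Promoter strength |
| Plentiful human DNA | Plentiful receptor |
| Parasite DNA recovered | Vph1 removed |

The cases share a pattern, with no known common mechanism. Here, surviving pumps could keep vacuoles acidic and be mistaken for evidence that pumping is unnecessary.

More receptor is not better. The very strong TDH3 promoter can leave more target after treatment than the moderate ADH1 promoter, and degrade more beforehand. Integrate the receptor under ADH1, which already supplies enough, and add 0.5 µM adamantyl-auxin. Expect about 90% of Vph1 to go in 30 minutes and over 95% in 60, and measure it alongside the dye.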